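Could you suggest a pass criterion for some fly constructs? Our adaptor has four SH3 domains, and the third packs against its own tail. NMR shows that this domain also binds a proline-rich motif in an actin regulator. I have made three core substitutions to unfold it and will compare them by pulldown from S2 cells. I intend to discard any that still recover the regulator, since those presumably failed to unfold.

That rule could discard your most disruptive mutants. If the tail contact keeps the adaptor shut, wild-type may bind poorly because its sites are covered. Unfolding the third domain could free the other three and lift recovery above wild-type.

Keep all three constructs. Measure regulator per captured adaptor in at least three pulldowns, alongside tag alone. Test each substitution in the isolated third domain to see whether it destroys that site, and test the other domains separately. If they bind, a stronger full-length band fits exposure of additional sites. Confirm that deleting the regulator's motif removes the gain.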